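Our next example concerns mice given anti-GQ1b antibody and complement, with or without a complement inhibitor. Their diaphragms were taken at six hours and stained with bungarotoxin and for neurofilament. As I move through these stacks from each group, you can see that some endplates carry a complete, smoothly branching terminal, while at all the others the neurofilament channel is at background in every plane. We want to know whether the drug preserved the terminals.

A quick count would overstate preservation if injured terminals left stained fragments behind, as they can after anti-GM1. But recall what you just saw. Each endplate had either a whole terminal or nothing, so here a positive endplate really does represent a preserved terminal, and the ordinary count is right.

Select at least 100 endplates per mouse by bungarotoxin, blind to group. Apply one background threshold, calculate 100 × neurofilament-positive endplates / total endplates, and compare the groups with each mouse contributing one value.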